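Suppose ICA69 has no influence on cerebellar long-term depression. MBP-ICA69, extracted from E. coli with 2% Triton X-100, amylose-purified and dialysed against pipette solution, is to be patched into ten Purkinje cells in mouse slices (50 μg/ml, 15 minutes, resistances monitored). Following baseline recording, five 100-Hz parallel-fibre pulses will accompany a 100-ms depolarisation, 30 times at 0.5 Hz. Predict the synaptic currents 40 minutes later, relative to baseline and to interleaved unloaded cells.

Parallel-fibre bursts activate mGluR1, while depolarisation admits calcium to the Purkinje cell. Together these signals activate protein kinase C, which phosphorylates GluA2 and promotes removal of AMPA receptors from the synapse. Thirty pairings are a conventional way to induce this depression. If ICA69 has no influence on it, loaded cells should differ only if something else in the pipette interferes.

Could the MBP tag or material left from purification do that? The fusion is roughly 100 kDa, so 50 μg/ml is only about 0.5 μM, with less reaching the dendrites during loading. MBP is a bacterial sugar-binding protein commonly used as an inert control. To block depression at that concentration, it would need to bind part of the induction or endocytic machinery quite tightly, and there is no reason to expect that.

The 2% Triton sounds more threatening, particularly as dialysis removes its micelles poorly. However, it is used at extraction, and most washes away while the protein is held on the amylose resin. The remainder is diluted again when the stock is brought to working concentration. Enough detergent to damage membranes would show up as poor seals or falling input resistance, and resistances are being monitored. Dialysis removes maltose and buffer salts. Some endotoxin may remain, but traces delivered inside one neuron have no obvious route to shutting down receptor internalisation within an hour. The preparation is therefore unlikely to change the outcome.

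The ten loaded cells should show normal long-term depression. At 40 minutes, their parallel-fibre currents should be clearly reduced, as a rough estimate to 60–80% of baseline, and should match those of the interleaved unloaded cells within ordinary cell-to-cell variation.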